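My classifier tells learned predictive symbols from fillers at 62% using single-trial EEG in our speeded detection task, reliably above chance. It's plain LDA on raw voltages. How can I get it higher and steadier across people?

Your best bet is shrinkage LDA on far fewer features. With raw voltages, plain LDA has to estimate a huge covariance matrix from few trials, which makes it both weak and erratic across people.

Filter at about 0.5 to 15 Hz, correct blinks, and average the voltage in 50 ms bins from roughly 100 to 700 ms. End the window before the next stimulus, or you may decode the target and button press instead of the cue. If they follow closely, use a causal filter so they cannot smear backwards. In scikit-learn, set solver="lsqr" and shrinkage="auto", with equal class priors.

Next, try xDAWN covariances with two to four filters per class, followed by tangent-space projection and L2 logistic regression, using pyRiemann. This is among the strongest approaches for P300-like signals. If trials per person are scarce, recentre each person's covariances on their own mean and pool across people. EEGNet is mainly worth trying once you have many thousands of pooled trials.

Look at the labels too. Early predictive trials are effectively fillers because nothing has been learned yet, so drop an initial period fixed in advance. Exclude fillers immediately after targets, which carry leftover target activity. If people with little reaction-time benefit also decode poorly, some of the spread probably reflects learning or cue use. Good decoding from the very first trials would instead suggest that you are classifying the symbols' appearance.

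Even after learning, the cue P300 may be enhanced only on trials where people prepare, capping accuracy. Evidence is mixed, so check held-out scores within people: compare the fastest and slowest thirds of predictive trials, then predictive and filler trials matched on reaction time, if targets sometimes follow fillers. If only the first comparison differs, you are probably decoding cue use. Try weighting fast trials more in training, still testing on all speeds.

Compare pipelines by AUC or balanced accuracy, holding out whole blocks, or whole people if it must work on newcomers. Fit scaling, xDAWN and any tuning within the training folds only.

Expect a gain of several points, since 62% is respectable for a subtle cue effect. If you don't need a decision on every trial, the biggest improvement will come from averaging classifier scores over five to ten presentations of a symbol. With independent noise, a balanced 62% becomes roughly 75 to 83%, though real data usually give somewhat less.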